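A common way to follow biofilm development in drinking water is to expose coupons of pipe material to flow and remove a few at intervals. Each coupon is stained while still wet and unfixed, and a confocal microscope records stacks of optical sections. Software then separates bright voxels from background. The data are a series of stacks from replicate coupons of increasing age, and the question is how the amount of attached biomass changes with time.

Start with what the software measures. For N foreground voxels of volume v over an imaged area A, biovolume per area is B = Nv/A. A voxel counts only if dye reaches it and its light reaches the detector. If T is the true volume per area and f is the fraction detected, then B = fT. Thus B follows T only while f stays constant.

Now idealize a cluster as a hemisphere of radius R, stained to depth d from its curved surface. When R exceeds d, the dark core has radius R − d, so f = 1 − (1 − d/R)³. As clusters grow, f falls. Mean coverage appears nowhere in this expression, so even a film covering about a tenth of the surface, under 80 µm tall, can be affected. Replicates share the same bias. The geometry alone predicts understated growth, and in real films B can look flat while cells multiply severalfold.

Because B cannot separate f from T, you need further observations.

1. Raise f by increasing dye concentration or time on your most developed biofilm until interiors stop brightening. Check background on sterile coupons.
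2. At every sampling, inspect XZ and YZ sections through the largest clusters, since projections lay bright caps over dark cores.
3. Split each coupon before staining. Sonicate the unimaged piece for about three minutes in filtered, dechlorinated water, then scrape, rinse and pool.
4. Measure total and intact cells by flow cytometry, and intracellular ATP as total ATP minus ATP in a 0.1 µm filtrate. Multiply concentrations by pooled volume and divide by sampled area.
5. If clusters are hollow, report B as a lower bound, alongside a value with outlines filled slice by slice. If B is also flat while counts and ATP rise, take the trend from them.

Attenuation and real cavities can also darken cores, so validate stronger staining and filling against your counts.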